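Seeing nearly all the expected main ions in a metabolite run, an analyst might conclude that the software has lost nothing. Yet on some mass spectrometers its default intensity filter deletes the weaker companion ions needed to assign molecular masses. A criterion that suits prominent signals can look successful while erasing a whole class of real ones.

Consider a case from hearing research.

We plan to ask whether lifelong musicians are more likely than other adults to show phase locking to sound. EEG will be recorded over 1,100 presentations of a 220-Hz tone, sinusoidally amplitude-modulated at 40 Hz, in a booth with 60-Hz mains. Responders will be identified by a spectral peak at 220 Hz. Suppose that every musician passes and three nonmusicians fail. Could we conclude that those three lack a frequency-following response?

Again, a filter designed for the most prominent signal decides who counts, and its high pass rate says nothing about atypical cases among the rejects. The carrier resembles the main ion, and the weaker sidebands, at 180 and 260 Hz, its neglected companions. Some healthy listeners respond detectably at a sideband alone, perhaps because their neural generators cancel at the carrier. This seems uncommon, but three such people would account for the entire supposed deficit.

The conclusion therefore does not follow. Whereas the analyst can lower an intensity cutoff, we must look at another frequency. Exclude 180 Hz, the third mains harmonic, and test both 220 and 260 Hz in both groups, each at a significance level of 0.025. A pass at either establishes a response. If both fail, review the noise level and trial count, and report "not detected" without inferring impairment.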